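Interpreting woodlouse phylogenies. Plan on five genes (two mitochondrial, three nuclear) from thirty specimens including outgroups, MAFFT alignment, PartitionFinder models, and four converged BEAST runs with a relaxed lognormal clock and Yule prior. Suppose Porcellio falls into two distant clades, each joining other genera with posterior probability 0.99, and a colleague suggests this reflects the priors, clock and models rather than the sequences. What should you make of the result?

The colleague's suggestion requires some part of the analysis to separate Porcellio species and attach them confidently to other genera. The Yule prior knows nothing about genus names and mainly influences node ages. A relaxed lognormal clock allows rates to vary among branches, and although it can affect the root or short, weakly resolved branches, it is unlikely to move species across several well-supported nodes. With five informative genes, the sequence likelihood should dominate such a large difference in topology.

Substitution models deserve slightly more attention, since convergence shows consistent sampling but does not establish that the model is adequate. Mitochondrial saturation or shared base composition can draw unrelated lineages together, and posterior probabilities can overstate certainty. Here, however, the bias would have to overcome a true signal for Porcellio monophyly and create two strongly supported alternative groupings, despite partitioned models and three nuclear genes. Nothing described, such as exceptionally long branches or conflict between loci, points to that. The result is also biologically unsurprising, because woodlouse genera were largely defined by morphological characters that can be ancestral or convergent.

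A misidentified specimen could split a genus under any method. That matters chiefly if one placement rests on a single animal, and is much less plausible when each clade contains several verified specimens.

The best reading is that the sequences support non-monophyly of Porcellio as sampled, and that a method artefact is unlikely. A clock-free maximum-likelihood tree, a nuclear-only analysis and a test against a tree constrained to keep Porcellio together would answer the colleague directly, and the split should be expected to persist. The value of 0.99 remains conditional on the model, and any renaming would require placing the type species and revisiting the morphology.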